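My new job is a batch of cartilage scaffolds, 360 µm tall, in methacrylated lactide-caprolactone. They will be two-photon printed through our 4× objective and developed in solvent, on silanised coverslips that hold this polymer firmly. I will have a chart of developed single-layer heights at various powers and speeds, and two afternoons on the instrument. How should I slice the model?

Detachment from the glass is the obvious fear, but the silanised coverslips cover that. The chart concerns me more, since it describes isolated pieces and I need an assembly. Where cure fades towards a piece's boundary, overlap may join only feeble material, which probably explains why such joints fail in solvent.

If I slice at just under the charted height, I should expect stunted, warped or missing scaffolds. For this resin and lens, a single layer suggests roughly five times the spacing that a stack tolerates, and adding power or slowing down does not close the gap.

So the chart will only tell me which exposures survive. On the first afternoon I will print 100 × 100 × 360 µm blocks at 10–100 µm spacings, in 10 µm steps, at several powers and speeds, using the production coverslips and line spacing. After development, side views will show the widest spacing that reliably stays intact near 360 µm, probably about 30 µm. I will slice at that, and save time through scan speed.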